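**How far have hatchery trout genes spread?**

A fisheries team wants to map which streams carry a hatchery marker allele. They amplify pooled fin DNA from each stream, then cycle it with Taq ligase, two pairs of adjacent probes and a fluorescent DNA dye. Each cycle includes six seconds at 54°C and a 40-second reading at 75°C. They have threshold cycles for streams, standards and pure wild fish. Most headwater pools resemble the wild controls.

Falsely joined probes amplify just like correctly joined ones. After n cycles at efficiency E, signal is therefore roughly proportional to (f + B)(1 + E)^n, where f is allele frequency and B is equivalent background. Streams with f well below B look pure.

Ligation apparently continues during reading, even 5–10°C above predicted probe melting temperatures. Longer reads thus raise B without changing E, and ten seconds may triple the smallest detectable frequency.

Before mapping, minimise the read, shorten one probe per strand to melt near 65–67°C, and rerun. This mechanism is inferred, so confirm that wild controls now cross later relative to standards.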